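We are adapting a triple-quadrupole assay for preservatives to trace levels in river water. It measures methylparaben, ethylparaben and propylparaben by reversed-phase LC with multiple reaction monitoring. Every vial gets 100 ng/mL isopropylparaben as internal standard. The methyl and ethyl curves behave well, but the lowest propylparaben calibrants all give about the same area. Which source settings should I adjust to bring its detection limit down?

Leave the source alone until you have tested the isopropylparaben. An analogue added at a fixed level can set the floor for whichever analyte it most resembles, and stronger ionisation would amplify that background too. Here the two are isomers with shared transitions. Your plateau fits this explanation but does not prove it.

1. On a clean system, run unspiked solvent, followed by replicate blanks with 10, 30 and 100 ng/mL internal standard. Monitor all three analytes. Signal proportional to the addition implicates the standard, whereas steady signal suggests general contamination.
2. Overlay authentic propylparaben. Matching retention and ion ratios suggest an impurity, which calls for less spike, a new lot or a different standard. Signal belonging to the isopropylparaben peak calls for a better gradient, since mass selection cannot separate these isomers.
3. Recalibrate with the lowest addition that integrates precisely, keeping it identical in all vials.
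4. Take the standard deviation, s, of the analyte-to-standard area ratio in spiked blanks. Estimate detection at 3.3s/slope and quantification at 10s/slope, then test replicate standards near those levels.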